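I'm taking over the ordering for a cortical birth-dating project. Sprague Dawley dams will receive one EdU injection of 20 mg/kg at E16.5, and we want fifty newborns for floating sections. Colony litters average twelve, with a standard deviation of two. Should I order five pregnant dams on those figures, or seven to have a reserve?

I'd be predicting treated animals' output from untreated ones. That fails when an exposure is strong enough, for long enough, to injure the system producing the samples. EdU can do this: above about 25 mg/kg, even one injection can mean fewer rat pups at birth, probably through damage over successive cell divisions. The first response then would be to reduce the dose.

Our embryos will carry the label for days, but the excessive dose is missing. A single 20 mg/kg injection falls within the 10 to 25 mg/kg range that marks neurons clearly and barely affects litters in this strain.

So the colony figures apply. Five dams should give sixty pups, with roughly 95% assurance of at least 60 − 1.645 × 2 × √5, or just over 52. I'll order five.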